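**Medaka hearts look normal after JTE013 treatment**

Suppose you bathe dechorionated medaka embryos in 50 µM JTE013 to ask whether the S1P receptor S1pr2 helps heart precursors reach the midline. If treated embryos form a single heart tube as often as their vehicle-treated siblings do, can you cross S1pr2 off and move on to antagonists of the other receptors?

**Interpretation.** A normal heart does not show that the receptor was blocked. In zebrafish embryos, limited evidence indicates that 50 µM JTE013 can fail against S1pr2. Switching drugs carries its own risk, since at 100 µM the nominal S1pr3 antagonist TY52156 rescues zebrafish S1pr1 overexpression but not S1pr3a overexpression. These departures are unexplained, and medaka may or may not share them.

**Check.** Obtain or make a verified s1pr2 knockout, which is the step that settles most. Score heart fusion in knockout and control embryos given vehicle or 1, 10, 50 and 100 µM JTE013.

**Action.**

- If only the knockout disrupts fusion, keep S1pr2. Try fresh drug or injection before changing compounds.
- If some dose matches the knockout and does not worsen it, adopt the lowest dose that works.
- If the drug adds defects, suspect other targets or incomplete editing.
- If it adds defects, or neither treatment does anything, overexpress each cloned medaka receptor and see which phenotypes the drug rescues. This profiles activity without proving binding.

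Keep S1pr2 on your list until the genetics is in.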